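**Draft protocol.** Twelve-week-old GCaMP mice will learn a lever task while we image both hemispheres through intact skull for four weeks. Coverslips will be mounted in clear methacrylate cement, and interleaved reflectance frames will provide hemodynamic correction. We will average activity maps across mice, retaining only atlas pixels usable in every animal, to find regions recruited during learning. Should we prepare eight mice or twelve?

**Comments.** Blood volume changes can masquerade as calcium signals, but the reflectance frames address that.

Before choosing a number, consider that the viewing layer solidifies on its own timetable. Any material that does so can lock in imperfections before the operator has found them. Here the cement may trap bubbles or develop drying marks, in different places in each mouse. Because a pixel lost in one animal is dropped for all, twelve mice could yield a smaller map than eight, and a recruited region could go unreported.

Mount the glass with UV-cured NOA61, which lets you correct defects before hardening. Some labs get lasting windows from cement, so confirm the benefit locally before fixing the cohort size.

1. Prepare a few pilot mice without pretreatment. EDTA brings no measurable gain in visible vessels, and urea/detergent windows tend to cloud.
2. Let the head plate glue dry for ten minutes.
3. Lower the coverslip onto a central drop of NOA61, fill from the sides, and clear all bubbles under magnification.
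4. Shield the eyes and apply UV just until solid.
5. Map obscured pixels that day and weekly, then choose the sample size from the pilot's shared coverage and response variability.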